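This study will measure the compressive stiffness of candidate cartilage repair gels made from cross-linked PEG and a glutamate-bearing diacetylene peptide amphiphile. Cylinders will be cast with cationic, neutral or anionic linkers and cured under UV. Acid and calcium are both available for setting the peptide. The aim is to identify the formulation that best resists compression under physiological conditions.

**Reference condition.** All components will be adjusted to pH 7 before mixing. Acid setting will not be the default, because it can cost stiffness: one amphiphile in this class polymerizes less at pH 5, giving irradiated PEG composites about half as stiff as at neutrality.

**Screen.** Peptide at 5 mM will receive 15 minutes of identical UV at pH 5, 7 and 9, and at pH 7 with calcium, whose effect on polymerization is unsettled. The response will be the gain in absorbance integrated from 400 to 700 nm. Cloudiness in any sample will trigger a repeat with all samples equally diluted. Alternatives will advance if their gain is clear and at least equals that of salt-free pH 7. Otherwise, calcium addition will be tried after curing.

**Primary outcome.** Compressive modulus will be measured in each complete matrix before UV, after UV and after a day in PBS. Absorbance will not rank the linkers, since a slightly slower-reacting formulation can be much stiffer.

**Decision.** The formulation with the highest modulus after soaking will go forward.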